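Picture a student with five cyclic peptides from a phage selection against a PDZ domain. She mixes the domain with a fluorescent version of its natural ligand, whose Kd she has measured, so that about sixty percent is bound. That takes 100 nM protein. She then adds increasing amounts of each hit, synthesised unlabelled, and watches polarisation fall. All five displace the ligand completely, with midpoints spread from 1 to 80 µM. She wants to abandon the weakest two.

Should we let her? Ask which molecule carries the dye. We would hesitate if each hit had been judged solely as a conjugate labelled at one end. A dye can spoil a good peptide's binding, even at the end that used to carry the phage protein.

Her hits carry no dye at all. The fluorescence comes from a separate reporter, and whatever the dye does to that reporter is already included in its measured Kd. Making each hit with labels at both ends would add nothing to this ranking.

So she analyses the competition in the ordinary way. She enters the total protein, the total reporter and the reporter's Kd into the full competitive equilibrium, and fits a Ki for each hit. She uses the full model because the shortcut conversion from IC50 neglects depletion. Her midpoints are well separated and well above the protein concentration, so the assay can tell these peptides apart.

Then she sorts by Ki and abandons the bottom two. They really are weak, which is unsurprising when several copies on one phage can hold on together.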